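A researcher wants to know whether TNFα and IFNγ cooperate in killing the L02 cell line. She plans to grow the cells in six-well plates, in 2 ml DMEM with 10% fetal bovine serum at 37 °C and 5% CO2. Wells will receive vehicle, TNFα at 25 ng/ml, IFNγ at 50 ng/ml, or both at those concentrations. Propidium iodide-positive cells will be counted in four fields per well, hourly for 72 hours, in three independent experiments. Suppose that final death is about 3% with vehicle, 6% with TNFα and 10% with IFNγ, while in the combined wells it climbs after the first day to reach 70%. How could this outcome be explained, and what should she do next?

A cell meeting TNFα alone usually activates NF-κB and survives. Over several hours, IFNγ induces STAT1- and IRF1-dependent proteins that can redirect TNF signalling towards death, which fits the day-long delay.

The mixture might simply supply more cytokine. However, the two use different receptors and separately add only three and seven percentage points of death. Independent action predicts about 13%, so reaching 70% by dose addition would require an implausibly steep response.

Cells also experience crowding and nutrient depletion over 72 hours, but the low death in vehicle and single-cytokine wells makes culture exhaustion an unlikely main cause.

The likeliest explanation is real synergy, with IFNγ sensitising cells to TNFα. She should next run a dose matrix and sequential additions with washout to test priming. Because propidium iodide reports membrane rupture without identifying the pathway, she should measure cleaved caspases, gasdermin cleavage and phospho-MLKL, and test rescue with a JAK inhibitor and with z-VAD-fmk and necrostatin-1s, separately and together. Before extending the finding to hepatocytes, she should authenticate the line, since L02 stocks are known to be HeLa-derived.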